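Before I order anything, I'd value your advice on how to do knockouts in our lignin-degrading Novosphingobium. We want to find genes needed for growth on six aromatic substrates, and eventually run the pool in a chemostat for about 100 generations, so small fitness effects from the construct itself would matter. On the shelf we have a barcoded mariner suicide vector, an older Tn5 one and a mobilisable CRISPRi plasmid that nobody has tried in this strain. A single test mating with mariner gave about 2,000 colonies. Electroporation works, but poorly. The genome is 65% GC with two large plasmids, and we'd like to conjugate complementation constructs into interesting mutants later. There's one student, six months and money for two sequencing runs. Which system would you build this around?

I'd build it around the barcoded mariner. It already works, leaves no transposase or replicating plasmid behind, and makes extra conditions cheap. CRISPRi adds development time and expression burden, so reserve it for essential genes.

Pool about 50 to 100 matings for at least 100,000 colonies. First count TA sites per gene, since they're scarcer at 65% GC, and check a dozen colonies for distinct insertions and backbone loss. Tn5 is the fallback if many genes lack sites.

Use one run to map barcodes and the other for all fitness samples, including time zero and glucose controls. Run replicate chemostats without antibiotic, normalise to neutral insertions to cancel cassette cost, and sample early, because spontaneous mutants can sweep within 100 generations. For complementation, choose a different marker and check compatibility with both native plasmids.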